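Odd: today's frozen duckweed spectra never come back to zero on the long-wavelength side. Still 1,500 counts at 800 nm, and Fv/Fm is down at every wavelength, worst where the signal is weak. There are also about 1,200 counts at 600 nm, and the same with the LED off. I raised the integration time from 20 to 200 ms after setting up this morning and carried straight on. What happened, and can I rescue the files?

You are almost certainly subtracting the 20 ms dark spectrum from 200 ms data. Dark signal grows with integration time, and seeing it with the LED off rules out fluorescence or scattered excitation. The offset cancels in Fm minus Fo but inflates Fm, so Fv/Fm falls most where the signal is weakest. The files should be recoverable.

1. Copy the originals and check for saturation, especially near 735 nm at Fm. Clipped peaks need remeasuring, using fresh samples for Fo.

2. Before changing anything, average 10 to 20 LED-off spectra at 200 ms, with the old dark still applied and the detector at a similar temperature. Cap the input too: if the counts drop, you also have a room light leak to cover.

3. Subtract that LED-off average from every affected spectrum, then recalculate Fv/Fm. If your files hold raw counts, subtract a raw 200 ms dark instead.

4. Check that 600 nm now sits near zero. Around 300 counts may remain at 800 nm, which is plausible for the real emission tail, so don't force that to zero.

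If you can't reproduce the dark, subtract each spectrum's own mean over about 590 to 610 nm. This assumes a flat offset, so be cautious with ratios in the weak wings.

From now on, take a new dark whenever you change the integration time.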